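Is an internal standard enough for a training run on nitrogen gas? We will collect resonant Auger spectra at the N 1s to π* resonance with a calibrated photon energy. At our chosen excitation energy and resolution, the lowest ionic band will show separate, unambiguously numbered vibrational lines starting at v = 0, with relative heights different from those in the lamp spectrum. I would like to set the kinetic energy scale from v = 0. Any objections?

None. You would need another reference if resonance made the origin unidentifiable, as happens to pyrrole's first band at the carbon K-edge. That calls for comparing with a below-resonance spectrum and testing the least changed band's prominent peak.

Your origin, however, is resolved and securely numbered. Its height is irrelevant, because its binding energy is the same by either ionisation route. Fit its kinetic energy, KE₀, take its known binding energy, BE₀, and add (hν − BE₀) − KE₀ to the axis. Go ahead with v = 0.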